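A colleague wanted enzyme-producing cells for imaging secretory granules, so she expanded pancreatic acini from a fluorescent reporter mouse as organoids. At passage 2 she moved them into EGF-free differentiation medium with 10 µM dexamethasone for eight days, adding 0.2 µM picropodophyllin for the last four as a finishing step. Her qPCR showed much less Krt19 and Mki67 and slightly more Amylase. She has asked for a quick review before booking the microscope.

The booking should wait, because both compounds were present when they work against her. They help initiate the return to acinar identity, but beyond day 4 dexamethasone depresses Amylase and Cpa1, and picropodophyllin depresses at least Amylase. Her lower Krt19 and Mki67 offer no reassurance about maturity, since these also decline under uninterrupted treatment.

She should move picropodophyllin to the beginning and end dexamethasone early. That means feeding both at her present concentrations on days 0 and 2, exchanging all the medium for the same base without either on days 4 and 6, and harvesting on day 8.

To see how much this matters in her medium, she can return each compound separately to spare wells during days 4–8. For Amylase and Cpa1, the fold benefit of removal is 2^(ΔCt add-back − ΔCt withdrawn), where ΔCt is target minus reference Ct. The evidence on the size of that benefit is thin, so she should use several mice. Even with the right timing, recovery will be partial, and fresh acini belong beside the organoids as an imaging reference.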